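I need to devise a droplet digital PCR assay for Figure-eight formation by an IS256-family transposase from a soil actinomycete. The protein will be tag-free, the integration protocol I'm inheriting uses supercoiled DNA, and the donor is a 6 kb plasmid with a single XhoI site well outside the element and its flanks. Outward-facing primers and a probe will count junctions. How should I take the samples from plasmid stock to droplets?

An affinity tag interfering with assembly would be a common worry, but this protein won't have one.

The inherited protocol matters more, since it was tuned for a different stage of the reaction. Enzymes can want their substrate in one form for an early step and another for a later one, and no detector can count product that wasn't made.

If I keep the donor supercoiled, I may count almost nothing and call the protein inactive. ISCth4, from the same family, favours supercoiled targets but needs linearized donor to give detectable junctions, conceivably because supercoils resist the required bending. One relative is thin evidence, so I must check my enzyme directly.

Digestion often comes just before droplet generation, but that would be too late to help joining. I'll cut with XhoI before adding transposase and make this my main condition. An equal supercoiled sample will react alongside and be cut after stopping, so both enter the droplets linear. With one-ended linear donor and no-protein controls setting the background, junctions per donor molecule should reveal which form this enzyme prefers.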